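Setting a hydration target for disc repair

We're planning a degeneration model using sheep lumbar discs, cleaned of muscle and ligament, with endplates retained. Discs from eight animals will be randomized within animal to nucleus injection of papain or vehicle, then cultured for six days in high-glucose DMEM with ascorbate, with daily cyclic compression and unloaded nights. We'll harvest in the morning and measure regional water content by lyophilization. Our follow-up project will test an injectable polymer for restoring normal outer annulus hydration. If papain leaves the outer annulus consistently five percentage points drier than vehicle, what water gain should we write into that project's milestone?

Five points would be the right figure if your vehicle discs still had normal outer annulus hydration on day six, so that is the assumption to examine.

Animal variation is handled by randomizing within each sheep, and both arms receive the needle and injected volume. Morning harvest catches the discs after overnight recovery, but does so equally in both. Lyophilization is also sound here. Loss of digested matrix changes the dry mass, though that alone would raise the water fraction, so it wouldn't explain a drier result. I would accept the gap as a real effect of papain under your culture conditions.

The trouble is using the vehicle arm to represent a healthy animal. You have removed the surrounding ligament and muscle and left the outer annulus directly bathed in ordinary DMEM for six days. Its proteoglycans draw in water, and the exposed surface is free to swell. Retained endplates and daytime compression restrain the disc axially, but offer much less protection at the periphery, and the nights are wholly unloaded, whereas a resting sheep still has muscle tension across its spine. The controls could plausibly finish several points wetter than native tissue, though results on such swelling differ between labs. Papain, if it reaches the annulus and depletes proteoglycan, could simply reduce that swelling.

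For illustration, if fresh tissue were 60 percent water, vehicle 67 and papain 62, you would see your consistent gap, yet adding five points would move the tissue further from normal. I can't predict the amount of swelling, but I think it quite likely to be large enough to alter your target.

Write the milestone as returning outer annulus water content to the range of fresh healthy discs, and leave the numerical gain open for now. Measure one uncultured disc from each sheep immediately at dissection, balancing spinal levels and sampling the same region. The required gain is fresh minus papain, and if that is zero or negative, this model offers no dehydration there to repair.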